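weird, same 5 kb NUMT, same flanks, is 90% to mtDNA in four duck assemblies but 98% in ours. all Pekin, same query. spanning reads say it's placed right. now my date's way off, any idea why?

My best bet is that polishing overwrote your NUMT with real mitochondrial sequence. Mito reads vastly outnumber nuclear ones and can pile onto the insertion, especially if the mitogenome was missing from the polishing reference. Spanning reads confirm the placement, but that doesn't mean they support the bases.

Take only long reads anchored in unique flanks, build a fresh consensus, and compare it with all five assemblies and the mitogenome.

1. If it is about 90% to mtDNA and matches the other ducks, your assembly is wrong. Your unpolished contig, if you kept it, should agree. Patch in the consensus, or repolish with the mitogenome included and only flank-anchored reads at this locus.
2. If the reads themselves give 98%, check that the BLAST figures cover the same full 5 kb, since a short best hit can mislead. If they do, you may have a real replacement allele, though that would be surprising within Pekin.

If the reads are too few or noisy, run a long-range PCR from the flanks on the same bird and sequence it.

Set the 98% date aside and redo it from the verified sequence, ideally bracketed by presence or absence in related ducks, because a mitochondrial clock alone misdates nuclear copies. Check your other young-looking NUMTs too, as they may have been overwritten as well.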